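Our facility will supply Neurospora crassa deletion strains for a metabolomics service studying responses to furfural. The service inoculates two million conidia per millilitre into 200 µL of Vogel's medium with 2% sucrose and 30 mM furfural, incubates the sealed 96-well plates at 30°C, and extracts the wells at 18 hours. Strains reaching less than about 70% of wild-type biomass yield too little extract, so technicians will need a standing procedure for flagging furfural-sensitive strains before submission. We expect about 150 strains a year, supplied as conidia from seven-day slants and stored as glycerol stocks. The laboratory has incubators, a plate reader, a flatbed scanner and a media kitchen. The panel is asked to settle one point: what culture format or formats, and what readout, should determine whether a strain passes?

What you need to predict is how much mycelium a strain makes from conidia in 18 hours in a sealed well. Colony diameter on furfural agar is tempting because Neurospora grows so unevenly in liquid, but it measures how fast the leading hyphae advance. A sparse colony can spread quickly, and a strain that germinates late can still extend normally while failing your deadline. Furfural is also volatile, and exposure and aeration on agar would differ from those in a sealed well. Agar could therefore pass the wrong strains, and adding it as a second test would not resolve any decision.

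That points to the service's own format, provided the reader can see biomass there. Optical density responds to anything that scatters or absorbs light. Furfural absorbs in the ultraviolet and carotenoids in the blue, so 600 nm largely avoids both. Ungerminated conidia scatter, but an initial reading accounts for them. Condensation on the seal also scatters, so the endpoint should be read unsealed. The remaining risk is morphology, since clumps or surface mats can give different readings for the same mass. Young, inhibited cultures should be less prone to this, and reading several positions per well helps, but I can't assume proportionality. Weighing individual wells is impractical at this scale.

The reference matters too. Dividing by a strain's own untreated growth would pass a generally slow grower that still yields too little extract, so the comparison must be with wild type in furfural.

Use only sealed 96-well liquid cultures under the exact service conditions, with counted conidia prepared as for submission. Pass strains whose mean multipoint OD600 increase at 18 hours, across replicate wells, reaches 70% of wild type on the same plate. Before adopting that cutoff, check it once against the service's extract yields for wild type and a few weak or clumping strains. I'm very confident of the format and moderately confident that the optical cutoff will need no adjustment.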